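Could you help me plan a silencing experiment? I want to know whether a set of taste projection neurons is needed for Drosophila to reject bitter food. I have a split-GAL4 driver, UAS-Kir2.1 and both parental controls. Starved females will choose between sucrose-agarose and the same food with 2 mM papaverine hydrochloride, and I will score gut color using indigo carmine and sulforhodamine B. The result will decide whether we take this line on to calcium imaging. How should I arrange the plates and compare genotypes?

Your most important choice is which food gets which dye. Food containing papaverine appears to make indigo carmine less visible over time, so leave out the customary dye swap. If blue from the bitter food became undetectable, flies eating only that food would look unfed, and flies eating both would seem to have chosen plain sucrose. You could miss the very acceptance that silencing might produce.

1. Make both foods with 200 mM sucrose and 0.75% agarose.
2. For every test plate, add 0.5 mg/mL sulforhodamine B to the papaverine food and 0.25 mg/mL indigo carmine to the plain food.
3. Give each genotype separate plates of red sucrose against blue sucrose to estimate its dye preference.
4. Run all three genotypes side by side for two hours at 25°C in the dark.
5. Freeze the flies, dissect their abdomens and score them as blue, red, mixed or empty, blind to genotype.
6. For each plate, calculate (blue − red)/(blue + red + mixed) and the fraction that fed. Compare the silenced flies with each parental control, using plates as replicates, and make the same comparison for the sucrose-only plates.

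Is this sure to give the true avoidance? You can rely on these conditions to give scorable flies, but it isn't established that the fixed pairing is more accurate than a swap. It also ties dye preference to food preference. That matters less for a difference between genotypes tested alike than for an absolute value, and your sucrose-only plates let you see whether silencing shifts the response to the dyes themselves.

Take the line on to imaging if it differs from both parents on the papaverine plates in a way that its dye preference does not account for.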